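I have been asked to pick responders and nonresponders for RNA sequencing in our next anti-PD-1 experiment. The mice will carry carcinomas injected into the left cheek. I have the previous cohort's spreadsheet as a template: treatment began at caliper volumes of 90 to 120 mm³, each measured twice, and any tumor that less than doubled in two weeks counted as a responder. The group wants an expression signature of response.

What catches my eye is that every label depends on dividing by a cheek reading near 100 mm³. At that size the calipers span muscle as well, and there may be almost no tumor. A mouse whose implant never took could become our best responder, and I would be sequencing muscle. Real growth would also be hidden by the inflated denominator. Measuring twice just includes the same muscle twice.

So I need real baselines before I can label anything.

1. I will scan every mouse before allocation and during treatment, using cone-beam CT without contrast at 0.2 mm voxels.
2. Tumor looks like other soft tissue on CT, so I will use the healthy cheek as the reference. The software must threshold teeth and bone for landmarks, straighten the head, and register it to its mirror image. It then subtracts the healthy side, filters the excess-thickness map, and sums the volume, correcting for voxel sizes changed by warping.
3. I will inspect the overlays and confirm that each tumor stays on one side. Rescanning repositioned mice will give me the repeatability, and blind measurements of tumor-free cheeks will give me each instrument's detection floor.
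4. I will choose a new entry size above the CT floor and well above rescan error, then randomize within blocks of imaged volume. Dosing may start later than before.
5. I will define response in advance, using only ratios of imaged volumes.

If I cannot get scanner time, I will randomize on a fixed day and compare later absolute volumes, hiding treatment and earlier values from the measurer. That fallback is untested, and it compares arms without identifying individual responders.

I cannot rescue the old labels with a correction factor, because the evidence on this bias is narrow and CT's own absolute accuracy is unverified. Those samples stay out of the signature.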